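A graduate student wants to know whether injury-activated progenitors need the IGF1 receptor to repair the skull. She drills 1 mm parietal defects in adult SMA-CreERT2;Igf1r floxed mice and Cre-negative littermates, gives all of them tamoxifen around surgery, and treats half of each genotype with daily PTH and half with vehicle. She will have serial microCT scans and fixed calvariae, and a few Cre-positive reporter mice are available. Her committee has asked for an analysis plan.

**1. Most people would first compare microCT bone volume between genotypes. Why could that mislead her?**

The scan pools three sites of repair. Roughly 60% of new bone forms along the dura, where SMA-CreERT2 recombines in few cells. The driver mainly reaches the outer periosteal surface and leading edge, which supply the rest.

Overall fractional loss is the sum of each site's share multiplied by its fractional loss. Halving bone at both targeted sites would remove 0.4 × 0.5, or 20%, of new bone. If old bone filled 70% of the measured volume, the difference would be just 6%. Measuring only inside the hole would discard the surface bone.

**2. What should she do instead?**

She should map recombination in injured reporter mice on her deletion tamoxifen schedule, then prespecify new bone area at the labeled sites as primary.

At about five weeks, she should harvest with both surfaces intact, decalcify, cut sagittal sections through the defect center and stain with hematoxylin and eosin. Every field needs the same length of flanking bone, starting at 0.5 mm and extended if pilot sections show growth farther out.

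Using the cement line, staining and collagen alignment to recognize new bone, she should trace it separately above the old outer cortex, beyond the cut edge and beneath the old inner cortex. After averaging each area per mouse, she compares genotypes within each site and tests the genotype-by-treatment interaction for the PTH response. Total new bone and microCT are secondary.

**3. How should she interpret the pattern?**

Losses that follow the reporter map support a requirement in the targeted cells. The dural surface provides an internal comparison, but unchanged bone there cannot show whether dural cells need the receptor. The shares rest on limited evidence, so she should check them in her controls.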